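A mutation meant to remove one function often removes another, and the first is credited with the whole defect.

The influenza polymerase mutant F363A cannot bind RNA caps and moves unusually fast in the nucleus, suggesting that caps slow it. But it also loses association with the host's polymerase, which probably explains part of its speed.

Legionella lacking the adaptor IcmS is used to identify proteins that need this adaptor for export. In stationary phase, however, the mutant also degrades a core part of its export machine, so even independent cargo looks dependent.

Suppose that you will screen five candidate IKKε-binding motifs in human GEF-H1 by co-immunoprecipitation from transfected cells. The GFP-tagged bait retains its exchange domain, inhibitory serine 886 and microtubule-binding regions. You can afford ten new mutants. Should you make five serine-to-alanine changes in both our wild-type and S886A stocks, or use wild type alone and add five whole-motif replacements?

Here too, one edit is trusted to do one thing, and any side effect will be scored as a lost contact. The counterpart of the degraded export machine is a bait that has been switched off. S399A loses IKKε binding by raising S886 phosphorylation, making a dispensable serine seem essential. Larger replacements cannot expose this, so use both stocks.

1. Confirm the inhibitory site's numbering in your isoform.
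2. Transfect twelve constructs together: both parents and all ten mutants.
3. Blot precipitates for bait, IKKε and phospho-S886, and normalise to bait.
4. Compare each mutant with its own parent.
5. If phosphorylation rises and S886A restores binding, report probable regulation. If binding fails on both backgrounds, exclude misfolding before proposing a contact.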